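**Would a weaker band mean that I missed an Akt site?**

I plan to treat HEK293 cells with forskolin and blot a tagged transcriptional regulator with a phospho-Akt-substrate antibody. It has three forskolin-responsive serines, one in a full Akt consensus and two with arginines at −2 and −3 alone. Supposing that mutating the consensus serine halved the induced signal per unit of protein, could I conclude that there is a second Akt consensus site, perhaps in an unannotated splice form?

**Best answer**

You are searching for a new candidate after ruling out existing ones with an all-or-nothing test. Whenever true cases can lack the required feature, that test throws away the explanation and sends you looking elsewhere. Maize geneticists risk this when they require a fertility-restoring mutation in every fertile descendant. Some plants owe their fertility to fresh mutations, so the right gene gets crossed off.

Your requirement is the −5 arginine, and you have crossed off two serines that respond to your stimulus. You could spend months hunting a splice form that does not exist.

So no, that conclusion would not follow. Akt-substrate antibodies can also recognise PKA-type sites, and a protein with one full match may have several detected sites. A weakened band is just what I would expect. Add each remaining substitution to your mutant, then both, and run these beside wild type and the singles, with and without forskolin. If the triple loses induction, that implicates the set. Restore its serines individually to learn which ones the antibody sees.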